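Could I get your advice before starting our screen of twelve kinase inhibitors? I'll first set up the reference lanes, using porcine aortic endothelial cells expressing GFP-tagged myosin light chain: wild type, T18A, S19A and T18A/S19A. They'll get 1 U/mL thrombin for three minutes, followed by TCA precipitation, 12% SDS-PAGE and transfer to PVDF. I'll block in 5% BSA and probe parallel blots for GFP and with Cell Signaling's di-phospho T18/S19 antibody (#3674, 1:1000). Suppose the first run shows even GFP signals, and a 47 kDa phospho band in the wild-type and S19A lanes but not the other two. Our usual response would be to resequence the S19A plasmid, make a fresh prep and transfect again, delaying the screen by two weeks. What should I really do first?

A band in S19A looks impossible for a di-phospho antibody, so a mislabelled plasmid is tempting. What else could put it there? Endogenous light chain runs near 20 kDa, whereas 47 kDa fits the GFP fusion. An unrelated thrombin-induced phosphoprotein, or background from the BSA, should also appear in the T18A and double-mutant lanes. Even GFP signals argue against unequal expression. TCA stops kinases and phosphatases alike, and all four samples get it. Thrombin also activates PKC, which can phosphorylate other sites on the light chain, but those remain in both negative constructs.

That leaves the mutations and the antibody. S19A removes one phosphate acceptor, but it also creates a protein that can carry phosphate on T18 alone. That form is normally scarce, because S19 is usually phosphorylated first. An antibody that depends mainly on phospho-T18 could therefore look di-phospho specific in ordinary samples and still bind this mutant. My pattern fits exactly, with signal wherever T18 survives and none where it is replaced. The blank T18A lane suggests that phospho-S19 is insufficient, but doesn't show that it is necessary.

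Wild-type DNA in the S19A tube would give the same pattern, so I can't dismiss a mix-up. The explanations differ, however, in something I can test on existing samples: a wild-type fusion can be phosphorylated on S19, and a true S19A fusion cannot. If the antibody is responsible, a fresh prep would cost two weeks and return the same band.

Would recognition of phospho-T18 alone spoil the screen? Probably not, since on wild-type light chain that would still mostly report the doubly phosphorylated form.

I favour the antibody explanation with moderate confidence, so I'd keep the plasmid and first blot the leftover four samples with a phospho-S19 specific antibody, which takes a day or two. Wild type should be positive at 47 kDa and the double mutant negative, with the endogenous band as an internal control in each lane. Only if S19A also gives that 47 kDa band would I resequence and remake it. If it is blank, I'd start the screen, reading #3674 as a reporter of T18 phosphorylation.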